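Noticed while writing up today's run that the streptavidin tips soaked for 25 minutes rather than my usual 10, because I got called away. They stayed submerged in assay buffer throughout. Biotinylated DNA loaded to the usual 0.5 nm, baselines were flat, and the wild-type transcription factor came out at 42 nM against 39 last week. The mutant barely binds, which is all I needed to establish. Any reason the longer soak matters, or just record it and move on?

Just record it and move on. Ten minutes is a minimum hydration time, and 25 minutes submerged in assay buffer is well within normal use for streptavidin tips. Your loading and baselines were normal, and 42 versus 39 nM is ordinary run-to-run variation, so the soak gives you no reason to doubt the mutant result or repeat the run.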